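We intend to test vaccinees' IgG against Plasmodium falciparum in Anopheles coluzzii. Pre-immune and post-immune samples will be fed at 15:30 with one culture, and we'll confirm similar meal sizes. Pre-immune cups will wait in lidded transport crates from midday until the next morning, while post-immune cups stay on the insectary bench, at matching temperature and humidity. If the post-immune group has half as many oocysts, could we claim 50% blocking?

Consider everything that separates those groups besides the IgG. One has its own container for most of a day. Showing that two groups ate alike rules out one explanation for a difference, but leaves anything else that their containers do to them mixed up with the intervention.

Assuming your crates are opaque, the reference mosquitoes will be in darkness while the others see normal light. That should inflate the denominator of your efficacy calculation. The halving could be due to the vaccine, the lighting or both, and you could end up advancing a candidate that doesn't work.

These mosquitoes develop higher oocyst prevalence and intensity when kept dark around an afternoon meal, even when feeding time and meal size match. The reason is unknown and the evidence comes from one laboratory, so there's no correction factor to borrow. To support your claim, crate both groups for the three hours before feeding, cover both with foil during it, and crate both again for about 18 hours. Mix the groups within each crate, and repeat over several feeds.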